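Stool from people with short bowel syndrome can contain several genes of a bile acid pathway and almost none of its products. Bacteria lacking the pathway probably supply similar genes. A signature that is trusted in one setting can pick out additional populations in another.

**Exercise**

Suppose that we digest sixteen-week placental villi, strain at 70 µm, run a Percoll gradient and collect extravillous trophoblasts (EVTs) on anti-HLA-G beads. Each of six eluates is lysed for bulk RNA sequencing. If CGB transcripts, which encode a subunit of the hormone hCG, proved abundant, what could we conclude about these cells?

**Solution**

Little, as yet. One marker defines the sample, so anything else it retrieves will have its properties assigned to EVTs. Like the bile acid genes, HLA-G staining may have a second source. Villi are covered in hCG-rich syncytiotrophoblast, which would exaggerate EVT hormone expression.

In first-trimester digests, multinucleated pieces of this layer survive straining, Percoll and HLA-G selection. Their weak HLA-G staining probably helps explain this, though trapping may contribute. At sixteen weeks, carryover is a suspicion to check.

Before lysis, examine several hundred objects by bright field with Hoechst nuclear stain. If large multinucleated bodies accompany the small mononucleated cells, separate them by micropipette and assay both. If fragments are the source, CGB should be far lower in the cleaned cells.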